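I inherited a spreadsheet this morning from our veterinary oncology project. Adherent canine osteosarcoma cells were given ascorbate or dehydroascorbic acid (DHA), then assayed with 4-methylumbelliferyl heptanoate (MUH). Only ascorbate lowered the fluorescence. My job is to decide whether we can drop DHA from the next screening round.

My instinct is to confirm the hit, but the negative needs checking more. MUH measures esterase activity, and in glioblastoma it can miss DHA cutting cell protein by up to half. I don't know whether that carries over to dog cells, and the ascorbate response can't tell me. I'll repeat the doses, read MUH, then fix and stain those same wells with sulforhodamine B, counting cells in matched wells. After subtracting blanks, I'll compare everything as percent of untreated. If staining and counts both fall, DHA stays in the screen.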